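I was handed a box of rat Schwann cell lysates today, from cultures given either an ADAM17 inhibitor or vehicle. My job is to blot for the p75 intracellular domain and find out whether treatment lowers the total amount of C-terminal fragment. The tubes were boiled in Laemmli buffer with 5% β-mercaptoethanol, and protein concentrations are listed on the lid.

Does this fragment need special handling? I remember that it can smear and lose monomer, probably through aggregation, when people leave out reductant to save the Cys257 dimer. If I needed both forms, I would use 1% β-mercaptoethanol to clear the lane and keep that transmembrane link.

But these tubes already contain full-strength reductant, and collapsing dimer into monomer suits a measurement of total fragment. I will use them as they are, load equal protein, quantify the band at 25–30 kDa and normalize it to a total protein stain.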